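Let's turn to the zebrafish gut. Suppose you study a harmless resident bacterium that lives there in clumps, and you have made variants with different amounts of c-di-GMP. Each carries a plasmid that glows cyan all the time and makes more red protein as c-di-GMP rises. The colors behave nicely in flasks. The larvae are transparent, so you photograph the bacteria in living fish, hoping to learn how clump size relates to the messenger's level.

The more c-di-GMP a variant has, the more red protein you are asking it to make. So although you gave everyone the same plasmid, you haven't given everyone the same treatment. Your reddest variant could clump badly in the fish because of the sensor. Would measuring in cyan help? No, because you would be looking at the same disturbed cells.

Instead, build each variant again with only constitutive GFP. Put those into different larvae, with dose and timing matched, and get every size and count from them, zeros included. Now ask whether the sensor clumps are as large, as numerous and as tight as the green ones. Ask it for every variant, reddest first.

If they are, subtract each channel's background and divide red by cyan. If they aren't, use constitutive mCherry to see which label is the odd one out, and say that you have no reliable level for that variant in the gut.

This warning rests on thin evidence from squid, and reporter burden is an untested explanation. Your paired groups will tell you whether it applies in fish.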